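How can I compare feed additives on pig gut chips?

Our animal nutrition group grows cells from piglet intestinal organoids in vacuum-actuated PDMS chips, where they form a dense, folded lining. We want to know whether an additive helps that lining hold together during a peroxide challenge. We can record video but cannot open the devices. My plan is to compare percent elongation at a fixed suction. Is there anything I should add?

Add a measurement of how quickly each chip returns when suction stops. Elongation mostly reports on the silicone, so a protective additive and a useless one could score identically. A soft lining can nevertheless drag out the return appreciably, and that delay tends to fade as junctions fail.

After checking that elongation scales linearly with suction, let the chip settle at about 10% strain and vent it suddenly. Take five or more seconds of video at no less than ten frames per second. Fit the gradual part of the recovery to ε(t) = ε_rest + A·exp(−t/τ).

Do this before and during the challenge, including unchallenged controls. Finish with about an hour of trypsin, make sure the membrane is bare, and measure τ again through the same valve and tubing. A protective additive should preserve more of the gap above this bare value than peroxide alone does. Back that up with junction images.

Support comes mainly from Caco-2 cells and is inconsistent across labs. Pilot a few pig chips to see whether the gap clearly exceeds release-to-release and chip-to-chip noise.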